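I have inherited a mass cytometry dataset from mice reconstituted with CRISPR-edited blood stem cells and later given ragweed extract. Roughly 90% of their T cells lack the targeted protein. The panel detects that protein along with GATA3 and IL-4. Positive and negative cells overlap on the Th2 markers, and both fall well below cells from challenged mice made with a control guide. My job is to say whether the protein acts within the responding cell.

The overlap tempts me to say no, but why would cells that kept the protein fail? Th2 cells depend on shared IL-4, and nine in ten potential suppliers are edited. Incomplete editing could strand the intact minority just as incomplete Cre deletion can. That explanation is untested here, so I should also genotype sorted positive cells for damaged alleles.

What I need most is knockout cells surrounded by a working response. I will transplant edited CD45.2 cells and control-guide CD45.1/CD45.2 cells equally into irradiated CD45.1 hosts. The expected intact fraction becomes 1 − (0.5 × 0.9), or 55%. Other hosts will get control cells alone, and the ragweed challenge must wait at least eight weeks.

With both CD45 alleles added to the panel, I can discard host events and compare GATA3+ IL-4+ frequencies between protein-negative and control donor CD4 cells, paired within animals. If the controls respond fully and the knockouts lag, I will call the defect intrinsic. If both remain weak, I have no answer yet and need a smaller edited share.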